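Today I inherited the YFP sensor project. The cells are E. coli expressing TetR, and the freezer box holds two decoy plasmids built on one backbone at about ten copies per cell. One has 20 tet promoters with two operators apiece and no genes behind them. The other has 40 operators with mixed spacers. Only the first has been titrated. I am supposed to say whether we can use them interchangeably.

My arithmetic gives about 400 sites per cell either way, which tempts me to say yes. But that only counts places where TetR could bind. Operators standing alone sequester it better than operators inside working promoters, and leaving off the gene does not remove the difference. Perhaps initiating polymerase gets in the way, although that is not established.

So I predict that the second plasmid leaves less TetR at the reporter. I should see more YFP without inducer, a smaller induced-to-uninduced ratio and half-maximal output at a lower concentration.

I have no trustworthy multiplier, and the ranking has not been checked widely. I will run both plasmids and the empty backbone together, with zero inducer and extra dilutions at the bottom end. Then I will fit Hill curves with a baseline and compare those three quantities, skipping the midpoint for anything nearly flat.

If we need a true substitute, I will try 10, 20 and 30 bare operators and look for a match. For now, I will label the tubes as different decoys.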